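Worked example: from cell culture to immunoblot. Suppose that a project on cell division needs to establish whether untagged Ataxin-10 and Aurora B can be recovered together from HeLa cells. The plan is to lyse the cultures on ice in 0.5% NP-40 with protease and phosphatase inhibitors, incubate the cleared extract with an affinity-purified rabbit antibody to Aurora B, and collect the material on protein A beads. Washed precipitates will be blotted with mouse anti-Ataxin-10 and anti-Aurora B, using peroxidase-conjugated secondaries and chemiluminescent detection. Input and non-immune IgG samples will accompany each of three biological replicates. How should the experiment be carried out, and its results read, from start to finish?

A HeLa cell spends only about an hour of each day dividing, so a division-specific complex will be present in a small minority of an unsynchronised culture. Those cells are also loosely attached and easily rinsed away. This reduces sensitivity, but it cannot create an association, and enrichment readily addresses it. Once the cell is chilled and lysed, the inhibitors largely preserve its phosphorylation, although weak complexes may dissociate and some Aurora B will remain with pelleted chromatin and midbodies. A negative result is therefore less informative than a positive one.

In the extract, Ataxin-10 could be captured directly by the Aurora B antibody, which non-immune IgG would not reveal. That requires an affinity-purified antibody to recognise an unrelated protein well enough to survive washing, and nothing here suggests it does. Reciprocal precipitation would be useful confirmation.

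On the blot, Ataxin-10, at about 53 kDa, runs near the rabbit heavy chain. Mouse primaries with a cross-adsorbed anti-mouse secondary should avoid confusion, and the IgG lane will expose any residual signal.

The plan is sound. Harvest cultures rich in dividing cells, for example roughly nine to eleven hours after thymidine release, keeping the floating cells. Lyse promptly for 20 to 30 minutes on ice, clear, and save a few percent as input. Incubate equal portions with equal amounts of Aurora B antibody or rabbit IgG for two to four hours at 4°C, add protein A beads for an hour, wash three or four times in cold lysis buffer, then elute and blot. Both proteins should appear in the input, and Aurora B, at about 39 kDa, should be enriched in its precipitate. Ataxin-10 reproducibly present there above the IgG level shows that the proteins are recovered together, though not that they bind directly. Its absence means only that no association was detected under these conditions.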